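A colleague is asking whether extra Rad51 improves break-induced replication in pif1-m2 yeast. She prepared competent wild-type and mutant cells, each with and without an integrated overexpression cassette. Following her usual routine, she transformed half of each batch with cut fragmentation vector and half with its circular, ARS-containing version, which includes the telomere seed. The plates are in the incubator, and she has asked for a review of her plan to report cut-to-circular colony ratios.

Her circle may leave her with nothing to divide by. Although it requires no repair, a plasmid with a telomere seed can fail entirely to transform pif1-m2. Sparse control plates would inflate the mutant's ratios and could pass for rescue, while empty ones would make them undefined. Spreading more cells is unlikely to solve this.

She should repeat the experiment with a centromeric ARS plasmid that shares the vector's marker but lacks telomeric repeats. Each batch should be split between 100 ng of that plasmid and 100 ng of cut vector. Efficiency is then the cut-vector count over the new control count, with both scaled for the fraction plated, across three or more independent experiments.

Both wild-type strains must be repeated too. The replacement may transform better, lowering all ratios, so today's values cannot serve as the reference.

The warning rests on one vector in S288C, with the seed only the suspected cause. Running both circles together will show whether hers is affected: failure of only the original circle, only in pif1-m2, indicates plasmid incompatibility and says nothing about repair.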